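Cytometry gates are meant to sort cells by the surface proteins that they make. Yet natural killer cells that touch activated T cells come away carrying T cell CD3, and a gate rejecting CD3 loses them. Marking the killer cells beforehand avoids relying on a borrowed badge.

Nanovials are meant to credit each cell with its own secreted antibody, by trapping it in a small open particle. During bulk loading, antibody also reaches other particles, creating false secretors unless it is intercepted. Both assays detect a real molecule and assign it to the wrong owner.

**Exercise**

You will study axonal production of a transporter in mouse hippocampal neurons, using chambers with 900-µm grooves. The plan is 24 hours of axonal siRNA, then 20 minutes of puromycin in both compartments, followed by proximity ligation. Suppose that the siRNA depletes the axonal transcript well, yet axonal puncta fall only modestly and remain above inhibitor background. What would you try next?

**Solution**

The readout pools whatever is made on site with whatever arrives. When a neighbour supplies signal, shutting down local production leaves a remainder. Here the cell bodies are the potential donors, like T cells or true secretors, and need to export at only 0.75 µm/s. Their contribution could exaggerate axonal synthesis and make good knockdown look poor, tempting you to raise the dose or abandon the antibody.

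Test that suspicion first. In rat cortical neurons, puromycin supplied solely to cell bodies can give axonal puncta beyond 750-µm grooves within 15 minutes. No intercepting reagent is available for a route that remains unidentified, so control the labelling. Pulse only the somatic side, and count axonal puncta to measure crossover. Then repeat the knockdown with puromycin only on axons, checking that cell bodies stay negative. Match the pulses, keep each treated side at lower volume, and fix immediately. If imported signal explained the remainder, siRNA should now bring puncta closer to background.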